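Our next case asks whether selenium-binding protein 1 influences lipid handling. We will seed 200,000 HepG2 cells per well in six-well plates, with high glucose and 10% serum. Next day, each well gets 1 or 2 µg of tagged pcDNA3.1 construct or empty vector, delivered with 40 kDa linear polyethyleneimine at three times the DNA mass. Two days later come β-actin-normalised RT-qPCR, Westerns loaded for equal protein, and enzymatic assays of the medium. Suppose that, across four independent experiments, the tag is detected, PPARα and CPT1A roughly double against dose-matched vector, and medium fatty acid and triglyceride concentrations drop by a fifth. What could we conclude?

If I imagine this conclusion proving wrong despite a clear tag band and tidy controls, I look first at the medium assays. The RNA and protein measurements are normalised, but a medium concentration depends on how many live cells were in the well. Polyethyleneimine can be toxic, and equal protein loading would hide cell loss.

However, dose-matched vector wells receive the same polymer and DNA load, so any difference would have to come from expressing the insert. Could that produce this pattern? Fewer cells would secrete less triglyceride, but since serum supplies part of the total, a fall of a fifth would need a loss of more than a fifth of the cells. Fewer cells should also consume less fatty acid, leaving more behind, and would not in itself double normalised PPARα and CPT1A. Extra growth could deplete the medium, but a large gain within two days in a partly transfected culture seems unlikely. Cell number is therefore a poor explanation, and the lysate protein yields already measured for the Westerns would reveal a difference that big.

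The other step the controls cannot see is my own inference from concentration to mechanism. Medium lipid reflects what the serum supplied, plus secretion, minus uptake. A fatty acid that disappears might have been stored or oxidised, and either could account for a change of this size. Higher PPARα and its target CPT1A favour oxidation, although in high glucose, malonyl-CoA can restrain CPT1A activity even when expression rises.

I would conclude that overexpressing selenium-binding protein 1 does influence lipid handling in HepG2 cells under these conditions, roughly doubling PPARα and CPT1A expression and lowering net extracellular fatty acid and triglyceride by a fifth. That is consistent with increased fatty acid oxidation. Claiming increased flux would take a labelled palmitate assay, and claiming PPARα dependence would take knockdown or inhibition.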